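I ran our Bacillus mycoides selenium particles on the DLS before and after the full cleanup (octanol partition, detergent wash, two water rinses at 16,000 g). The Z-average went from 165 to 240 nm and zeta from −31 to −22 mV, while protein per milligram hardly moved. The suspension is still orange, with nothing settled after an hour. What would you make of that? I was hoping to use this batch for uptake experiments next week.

My best bet is mild aggregation from the detergent wash, if it was Triton X-100, or from pelleting at 16,000 g. Triton can clump these particles while removing little protein, so steady protein doesn't prove the coat is intact. The Z-average is weighted heavily toward large particles, so a few clusters could explain 240 nm while the suspension stays orange and unsettled. The batch may well be recoverable.

The octanol and detergent may have removed charged lipids or polysaccharides, which would weaken the zeta potential without changing protein content. Compare readings at the same pH in 1 mM KCl first, since a change of medium alone could shift it that much. Leftover octanol droplets are another possibility.

Sonicate an aliquot in a cool bath for five minutes and rerun the DLS, checking PDI and the intensity distribution. A return toward 165 nm points to loose clusters. If it stays high, spin at 1,000 g for two minutes and measure the supernatant, where a smaller size suggests you have removed stubborn aggregates. If neither helps, try another rinse for octanol, at about 8,000 g. TEM can settle the core size if needed.

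Detergent effects vary between preparations, so clean fresh aliquots with and without it, using identical spins, and drop it if only the treated particles grow. SDS won't reliably preserve size either.

Before next week, measure the particles in your uptake medium at 37 °C, at the start and end of the planned exposure, alongside medium alone. I'd use the batch if the size holds and the stock PDI is below about 0.3. If it clumps, precoat with 0.1% BSA, bearing in mind that this can alter uptake. Store at 4 °C and dose by measured selenium.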